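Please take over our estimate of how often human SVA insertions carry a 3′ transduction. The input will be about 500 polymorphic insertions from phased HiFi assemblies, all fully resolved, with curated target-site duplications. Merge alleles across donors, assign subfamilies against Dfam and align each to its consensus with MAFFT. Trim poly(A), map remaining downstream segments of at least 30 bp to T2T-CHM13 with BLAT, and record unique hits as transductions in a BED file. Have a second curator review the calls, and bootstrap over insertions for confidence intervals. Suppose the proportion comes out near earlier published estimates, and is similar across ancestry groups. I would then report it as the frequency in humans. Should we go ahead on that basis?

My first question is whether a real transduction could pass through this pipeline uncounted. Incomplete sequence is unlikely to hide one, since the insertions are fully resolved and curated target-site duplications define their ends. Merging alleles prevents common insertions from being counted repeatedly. That leaves the two filters. Does either describe what a transduction is, or only what is easy to map? Read-through begins with the parent's own target-site duplication, so a real event could consist of those dozen or so bases alone. The 30 bp floor would discard it, although it could be verified against the parent's flank. The unique-hit rule risks losing longer events, because an active parent may have left siblings carrying the same segment in CHM13. One prolific source could lose all its offspring that way.

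The planned checks would not reveal either loss. The curator sees accepted calls, the bootstrap resamples the same omissions, and every ancestry group passes through the same filters. Earlier estimates may have used similar rules, so agreement does not validate the number.

I would treat the present proportion as a lower bound and change both rules before reporting a frequency among polymorphic insertions. Compare segments under 30 bp with the duplications and flanks of candidate parents of the same subfamily, accepting only matches unlikely by chance. For multiple hits, exclude loci that are themselves SVA-borne copies with poly(A) tails, and look for the origin among the rest.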